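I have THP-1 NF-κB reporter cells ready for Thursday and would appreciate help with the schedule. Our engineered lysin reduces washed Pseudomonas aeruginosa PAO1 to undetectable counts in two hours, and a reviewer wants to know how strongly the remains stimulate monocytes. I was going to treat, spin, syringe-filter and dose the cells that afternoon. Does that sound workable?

Start earlier so that you can verify sterility by plating and use unfiltered material. A 0.22 µm filter can reduce a clear response to baseline, perhaps by catching lysin-bound aggregates.

Keep whole lysate and unfiltered supernatant, and filter one matched aliquot. Plate 100 µL of each with the lysin neutralized, incubate at least overnight at 37°C, and proceed only if nothing grows. On Thursday, resuspend and test them side by side with suitable antibiotics. This loss is not established for every lysin, but if processing lowers your signal, give the reviewer the less processed result.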